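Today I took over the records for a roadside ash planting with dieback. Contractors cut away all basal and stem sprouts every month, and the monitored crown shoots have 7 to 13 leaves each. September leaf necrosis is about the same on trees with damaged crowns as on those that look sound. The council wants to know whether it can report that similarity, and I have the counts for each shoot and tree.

Unexpectedly mild symptoms on sick ash would worry me if vigorous collar sprouts, with upwards of 20 leaves, had been scored, since they can stay green and pull the average down. These trees have their sprouts removed, and only modest crown shoots were measured, so that cannot be the explanation.

I will keep every shoot, fit the usual binomial model with a tree random effect, and give the council the difference with its confidence interval. Similar leaf necrosis across crown classes is normal for ordinary shoots, and they can report it.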